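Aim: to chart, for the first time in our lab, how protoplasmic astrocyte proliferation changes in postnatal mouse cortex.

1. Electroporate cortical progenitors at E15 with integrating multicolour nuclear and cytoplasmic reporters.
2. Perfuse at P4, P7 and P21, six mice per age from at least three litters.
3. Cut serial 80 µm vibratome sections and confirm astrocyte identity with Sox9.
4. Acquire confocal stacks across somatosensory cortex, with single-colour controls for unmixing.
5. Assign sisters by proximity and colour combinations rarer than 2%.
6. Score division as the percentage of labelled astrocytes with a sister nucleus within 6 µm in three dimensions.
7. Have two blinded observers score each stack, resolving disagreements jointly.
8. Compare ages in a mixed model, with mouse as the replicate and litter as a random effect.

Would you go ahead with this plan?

Several parts of this design hold up against the obvious worries. Integrating reporters will not be diluted by repeated division, and E15 progenitors do go on to produce cortical astrocytes. Sox9 with cytoplasmic morphology should identify them adequately. Chance colour matches should be uncommon at such short range, given your rarity threshold. Sectioning will split some pairs, but a 6 µm separation in an 80 µm slice loses only roughly four percent, similarly at each age.

My concern is what a close pair measures. The fraction of cells in pairs depends on both how often they divide and how long the daughters stay together. Astrocyte nuclei are themselves roughly 6 to 8 µm across, so your cutoff essentially selects touching nuclei. Daughters moving at even a few micrometres an hour would leave that window within hours, while those that settle side by side could remain in it for weeks.

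That residence time is unlikely to be constant across your ages. At P4 and P7, astrocytes are dispersing and the cortex is expanding, whereas by P21 they are largely stationary. As a rough illustration, if a fifth of cells are newly born each day and sisters separate in three hours, only about 2.5 percent appear paired. If just five percent remain permanently beside a sister at P21, that age scores twice as high with no division at all. The curve could therefore be flattened or even reversed. Blinded observers would agree on those pairs, and with no earlier time course in your lab, the distortion could pass unnoticed.

I would go ahead with one change, replacing step 6 with a direct measure of cycling. Give EdU about two hours before each perfusion and score the positive fraction of labelled, Sox9-positive astrocytes, using a channel separable from your reporters. Close pairs can still describe clonal arrangement. I am fairly confident that proximity alone risks misrepresenting proliferation, though unsure how many persistent pairs you will find.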